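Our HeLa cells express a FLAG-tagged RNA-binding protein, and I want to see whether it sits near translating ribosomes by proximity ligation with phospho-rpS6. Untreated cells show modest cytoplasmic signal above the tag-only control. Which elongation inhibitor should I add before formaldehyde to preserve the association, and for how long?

The usual first choice is emetine or an hour of 200 µg/ml cycloheximide. Either can cost you dots while inducing eIF2α phosphorylation, an initiation arrest marker, since stalled ribosomes need not retain their partners.

Start instead with 100 µg/ml cycloheximide for 15 minutes at 37 °C and fix immediately. Evidence beyond one protein is lacking, so verify that (treated − tag-only)/(vehicle − tag-only), in dots per cell, is about one and that blots show no rise in phosphorylated over total eIF2α. Otherwise, reduce the exposure or skip the inhibitor.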